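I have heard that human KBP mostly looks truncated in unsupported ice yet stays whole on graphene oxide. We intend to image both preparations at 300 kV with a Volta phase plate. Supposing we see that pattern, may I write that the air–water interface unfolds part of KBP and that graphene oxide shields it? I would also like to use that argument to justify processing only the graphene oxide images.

You can offer that as a likely explanation, but you cannot state it as a finding. Unfolding at the interface is unproven, and graphene oxide might instead stabilize a region that is already disordered. Your two maps would not distinguish these possibilities.

What you can say firmly is that the preparation determines how many particles are intact and how they lie. On graphene oxide, almost all are whole but their orientations are restricted. In thin unsupported ice, around a fifth are whole, and they cover the directions that graphene oxide misses. Whatever the mechanism, ignoring those images would leave you with a smeared map.

Take the entire unsupported stack, exclude the dominant partial classes and run 2D classification again with a higher class count. Retain the sharp, complete averages, including rare ones, by comparison with the graphene oxide classes. Refine the intact particles from both sets together, reserving a 30–35° tilt trial for any remaining gaps. Put the interface in your discussion as a hypothesis, and process both datasets.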